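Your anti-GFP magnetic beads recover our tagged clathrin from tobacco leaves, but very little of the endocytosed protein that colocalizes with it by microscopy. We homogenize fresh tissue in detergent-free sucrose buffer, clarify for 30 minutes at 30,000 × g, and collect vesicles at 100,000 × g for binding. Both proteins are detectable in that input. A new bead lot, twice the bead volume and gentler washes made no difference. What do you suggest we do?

I'd keep the 30,000 × g pellet and use it as your main input for binding. Plant vesicles shed clathrin gradually, so that spin removes larger clathrin-bearing compartments such as TGN/early endosomes, which are probably the structures you see colocalizing. Your 100,000 × g input could therefore contain both proteins on separate particles, which more beads wouldn't fix.

Homogenize gently in cold sucrose buffer with protease inhibitors, using MES at about pH 6.5, 1 mM EGTA and 0.5 mM magnesium chloride, since Tris and alkaline pH destabilize coats. Filter through Miracloth, clear twice at 1,000 × g for ten minutes, and pellet at 30,000 × g. Resuspend gently in the same buffer and bind for 30 to 60 minutes at 4 °C. Wash three times without detergent.

The best fraction may depend on the cargo, so also capture from the 100,000 × g pellet of the same homogenate, and include a free-GFP control. Blot equivalent proportions of each pellet, unbound fraction and eluate. Choose by the eluates, comparing both total cargo and cargo per captured clathrin. Pelleting and resuspension can also damage vesicles and shed coats. If the cargo is soluble, finding it released after resuspension points to leakage, so try binding directly from the low-speed supernatant.

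If recovery remains low, the cargo may have moved into later, uncoated compartments. Sample earlier if you can time uptake, or use the same beads with GFP-tagged SYP61 for early endosomes or Ara6 for later ones.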